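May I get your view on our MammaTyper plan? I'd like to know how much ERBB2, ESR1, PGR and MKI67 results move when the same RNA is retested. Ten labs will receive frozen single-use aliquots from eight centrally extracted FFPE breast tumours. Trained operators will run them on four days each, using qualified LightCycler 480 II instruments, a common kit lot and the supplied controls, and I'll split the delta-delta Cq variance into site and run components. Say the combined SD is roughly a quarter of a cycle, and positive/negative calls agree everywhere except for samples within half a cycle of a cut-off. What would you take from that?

I'd take it that the assay reproduces well on the same RNA across days and laboratories. A quarter-cycle SD is roughly 19% in relative expression, and two independent results should agree within about 0.7 cycle 95% of the time. Calls flipping within half a cycle, or two SDs, of a cut-off are just what that noise predicts.

Could using one lot flatter the figure? A new lot would have to shift patient RNA differently from the calibrator, since shared shifts cancel in delta-delta Cq. Holding the lot constant also suits your question about sites and runs. I'd report it as within-lot precision, with dependable calls outside that narrow borderline zone.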